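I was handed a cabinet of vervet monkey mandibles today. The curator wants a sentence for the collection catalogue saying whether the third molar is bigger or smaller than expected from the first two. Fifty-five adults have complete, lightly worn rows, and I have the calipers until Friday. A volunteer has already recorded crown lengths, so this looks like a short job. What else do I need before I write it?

I should add widths and analyze length and area (length × width) side by side. Width can change differently along the row, so the volunteer's lengths could say "bigger" where areas say "smaller", and neither measure is known to be better. For each, I'll calculate (M3 − 2M2 + M1)/M1 per monkey and bootstrap the mean's 95% interval, with positive meaning bigger than expected. The evidence for reversal comes from one rodent, so I'm only checking. My sentence will give both results, and drop the qualification only if both intervals lie on the same side of zero.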